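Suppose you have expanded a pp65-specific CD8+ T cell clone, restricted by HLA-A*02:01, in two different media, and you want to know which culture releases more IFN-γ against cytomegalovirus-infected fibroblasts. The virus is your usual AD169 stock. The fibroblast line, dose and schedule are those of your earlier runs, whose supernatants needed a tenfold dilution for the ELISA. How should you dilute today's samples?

A hasty reading of undiluted supernatants could make the two cultures look identical, because both might saturate the ELISA.

You would assay undiluted if you had reason to expect almost nothing. That can happen with the clinical-like strain TB40-BAC4 when these T cells are first added 48 hours after infection, even with IFN-γ pretreatment, and even though it lacks US2, US3 and US6. Its remaining US11 probably suffices when pp65 is scarcer. AD169 results therefore do not transfer to such strains. Findings differ between labs, and engineered T cells present from infection onwards can respond, so anyone switching should pilot timing, dose and effectors.

But look at your virus. It is still AD169, which delivers abundant pp65 for presentation before evasion takes hold, and your schedule has not moved. Your earlier runs are a fair guide.

So dilute tenfold, with one dilution on either side. Include uninfected and peptide-loaded targets, subtract each culture's uninfected background, and compare the media using readings within the standard curve.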